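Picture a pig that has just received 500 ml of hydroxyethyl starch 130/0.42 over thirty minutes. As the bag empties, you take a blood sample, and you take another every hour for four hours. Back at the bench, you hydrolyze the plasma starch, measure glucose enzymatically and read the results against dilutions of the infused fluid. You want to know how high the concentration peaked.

Your first tube may say time zero, but the pig started work half an hour earlier. The surviving starch is already more heavily substituted, probably because lightly substituted material goes first. The next four hours add comparatively little. Since your enzyme sees only unsubstituted glucose, you underestimate even the peak. So measure total glucose with o-toluidine, against identically processed infusate, and report that concentration throughout. For this product in pigs, expect values some 15–30% above the enzymatic ones, in the first tube as well as the last.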